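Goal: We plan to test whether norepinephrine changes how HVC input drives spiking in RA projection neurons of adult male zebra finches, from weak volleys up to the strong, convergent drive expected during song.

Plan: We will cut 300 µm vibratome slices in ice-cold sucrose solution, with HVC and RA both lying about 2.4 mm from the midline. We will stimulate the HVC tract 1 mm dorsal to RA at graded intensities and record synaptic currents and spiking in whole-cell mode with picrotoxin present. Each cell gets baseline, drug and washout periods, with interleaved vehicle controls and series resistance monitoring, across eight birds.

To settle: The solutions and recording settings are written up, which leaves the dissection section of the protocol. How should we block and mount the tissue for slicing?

With HVC and RA both about 2.4 mm from the midline, a parasagittal slice is the natural way to capture the pair. What our electrode needs, though, is unbroken axon over the last millimetre into RA. Losing HVC itself matters little, because cut axons still conduct and release transmitter for hours. Seeing both nuclei in a slice is likewise no guarantee that the fibres between them stayed inside it.

HVC is much wider than our 300 µm slice, so its axons must converge on RA from medial and lateral positions, and they may curve on the way. A fibre running only ten degrees out of plane drifts about 175 µm over a millimetre, enough to leave the slice from its middle. We should therefore expect to keep only part of each neuron's input. Weak volleys could look perfectly healthy while the response levels off early because we have run out of connected fibres.

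That ceiling would affect the strong end of our question. Norepinephrine might change spiking near threshold yet do little under heavy drive, and we could mistake a moderate input for the maximum. Turning up the current cannot recover severed axons, and it risks spreading to LMAN fibres. With picrotoxin present, recurrent excitation within RA could also pass for strong HVC input. Our vehicle, washout and series resistance checks cover drift and rundown, but cannot reveal input lost at the blade.

We are fairly confident that a near-sagittal plane will give usable connections, and less sure that it will preserve song-like strength. We will split the brain at the midline, leave the dorsal and caudal telencephalon untouched, trim rostrally and ventrally, and glue each hemisphere medial face down against an agar backstop. Before committing the eight birds, we will use pilot tissue to compare a flat mount with shallow agar wedges tilted either way. We will fix the angle that best keeps bundles continuous from the stimulation site into RA and gives the largest graded, short-latency currents, staying flat if tilting gains nothing.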